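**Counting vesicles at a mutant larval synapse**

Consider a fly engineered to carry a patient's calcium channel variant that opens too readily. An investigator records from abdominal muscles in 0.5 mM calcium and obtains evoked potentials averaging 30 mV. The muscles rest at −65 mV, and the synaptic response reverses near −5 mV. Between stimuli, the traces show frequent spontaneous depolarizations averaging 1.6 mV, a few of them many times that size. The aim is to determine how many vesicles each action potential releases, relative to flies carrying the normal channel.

The natural first move is to divide by the average spontaneous event, perhaps after suppressing the giants with tetrodotoxin, calcium-free saline or BAPTA-AM. Yet events at such terminals can stay inflated after these treatments, probably because several vesicles still fuse together. The count may be low by half without treatment and by around 40% with it. Medians do not solve the problem. The unit should be measured from rare evoked release.

First, record the mean evoked amplitude, V, at working calcium. Then lower calcium, leaving out tetrodotoxin, until about 80% of stimuli fail. Around nine in ten successes should now be single vesicles. Adjust the concentration for each genotype individually. A reasonable start is 0.14 mM, but mutants may still average more than two vesicles there and require 0.1 mM or less.

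Next, deliver several hundred stimuli to accumulate about 100 successes. Keep the stimulus well above threshold, so that failures reflect release, and score only events at the proper latency. Build an amplitude histogram. The center of the first peak beyond the failures is the quantal size, q.

Finally, apply m = V/[q(1 − V/D)], where D is reversal minus resting potential, provided that resting potential and input resistance are comparable in both salines. If q proved to be 0.75 mV here, m would be 30/[0.75 × (1 − 30/60)] = 80. Using the spontaneous mean would give about 38.

To verify q, drop calcium further and confirm that failures increase while the peak holds its position. Also calculate ln(trials/failures), the quantal content at low calcium only. Dividing the mean low-calcium response, zeros included, by this number should return approximately q. A higher value suggests nonindependent release.

Support for multivesicular minis is indirect and rests on few genotypes, so always measure q. A peak matching control minis favors that explanation, whereas a persistently higher one suggests larger quanta.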